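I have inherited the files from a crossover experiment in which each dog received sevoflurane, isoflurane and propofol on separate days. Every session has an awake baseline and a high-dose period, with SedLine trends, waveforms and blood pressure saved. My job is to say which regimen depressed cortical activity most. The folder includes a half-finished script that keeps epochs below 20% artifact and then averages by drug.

That filter could decide my ranking for me. SedLine sometimes calls a motionless dog's heavily suppressed EEG artifact. At peak suppression, average artifact can be well above baseline with sevoflurane yet below it with isoflurane or propofol. Nobody knows why, and the evidence is too slight to blame the drugs themselves. If it happens here, I would strip the deepest minutes from one arm and make it look lighter.

So I will disable the filter and align artifact, suppression ratio, muscle activity and waveform. I will summarize and plot them per dog and condition before pooling.

Where a flagged trace is nearly flat, with little muscle activity and sound impedance, I will keep it as probable suppression and look up dose and pressure. Busy muscle activity points to movement, and bad impedance to an electrode. Unflagged periods need reading too, because they can be profoundly suppressed.

Finally, I will check the monitor's ratio against 100 × suppressed time / total time, tabulate losses by condition, and rank the regimens both filtered and unfiltered.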